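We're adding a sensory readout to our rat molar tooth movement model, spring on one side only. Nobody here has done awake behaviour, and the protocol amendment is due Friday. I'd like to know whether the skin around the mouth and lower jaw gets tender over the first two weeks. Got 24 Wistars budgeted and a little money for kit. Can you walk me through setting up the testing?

I'd use von Frey filaments (about 0.4 to 26 g), comparing 12 spring rats with 12 given inactive appliances.

1. Habituate them to a loose holder for 15 minutes daily for a week, practising your technique.
2. Take three baselines, then randomise.
3. Test the lower lip and jaw skin bilaterally, blinded, avoiding whiskers. Add the upper lip for maxillary springs.
4. Apply ascending filaments five times each, 30 seconds apart. Threshold is the lowest force giving three brisk withdrawals or face wipes.
5. Repeat on days 1, 3, 5, 7, 10 and 14, expecting most tenderness early.
6. Compare log thresholds between groups with a mixed model.

In the amendment, include restraint, force cutoff, soft food, weight loss limits and analgesia, which can mask early tenderness. Add grimace scoring, since teeth can hurt without skin tenderness.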